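Surveys of reptile blood use PCR to find the parasite *Hepatozoon*. I read that one common primer pair prefers related parasites when both are present. The sequence trace comes out clean, showing only the relative, and a real *Hepatozoon* infection goes unrecorded.

Bacterial genome assembly has its own blind spot. Transfer RNA genes cluster in repeats that short reads cannot span, so a nearly full-length draft can lack half of them. In both cases, something that the method recovers badly looks biologically absent.

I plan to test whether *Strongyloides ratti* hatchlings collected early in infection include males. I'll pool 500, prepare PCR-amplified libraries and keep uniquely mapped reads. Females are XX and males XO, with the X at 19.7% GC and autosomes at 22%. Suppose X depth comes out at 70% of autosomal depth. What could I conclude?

I too would be treating a shortage in the output as a shortage in the sample, with a potentially selective step between them. My X corresponds to the overlooked parasite or missing genes, and library PCR to the primers or assembler, though the mechanisms differ. The standard calculation would announce 60% males.

Yet XX larvae alone can give about 0.68, probably because their AT-richer X amplifies less well. So 0.70 is compatible with no males at all. It wouldn't prove their absence either, since other labs' experience varies.

I need my own female baseline before concluding anything. I'll run replicate libraries of infective larvae, all XX, matching input, polymerase, cycles, platform and filters. With their ratio b, my estimate becomes 2(1 − 0.70/b). I'll claim males only if the pool falls below b by more than replicate variation.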